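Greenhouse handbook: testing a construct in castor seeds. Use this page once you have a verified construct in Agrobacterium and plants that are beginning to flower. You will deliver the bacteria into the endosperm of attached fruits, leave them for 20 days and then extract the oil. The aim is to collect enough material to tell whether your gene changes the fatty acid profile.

1. Date each flower at pollination, because seed age largely decides survival.
2. Wait until about day 40. Starting at days 20–30 kills nearly every seed before harvest, while by day 50 little oil synthesis remains.
3. Open a spare fruit to confirm oily endosperm that is not drying, since development varies.
4. Treat at least 2.5 times the fruits you need, and more if some will not express. Half or slightly more will abort.
5. Use bacteria at optical density 0.2 and pierce a second hole to relieve pressure. The expected losses already assume both precautions.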